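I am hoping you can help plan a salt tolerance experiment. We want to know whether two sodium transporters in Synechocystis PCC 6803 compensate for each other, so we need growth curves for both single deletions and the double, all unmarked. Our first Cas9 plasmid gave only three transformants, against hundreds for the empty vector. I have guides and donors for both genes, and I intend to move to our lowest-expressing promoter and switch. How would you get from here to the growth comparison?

Turning expression right down is the usual response to scarce transformants, but it can restore colonies while losing the editing. Synechocystis carries roughly twenty chromosomes, and any surviving transporter copies could make a mutant look salt tolerant.

Instead, control a strong promoter tightly. Build Ptrc with its 5′ UTR and constant region, then riboswitch B and untagged Cas9. PconII versions tend to edit poorly, and the low output of riboswitch C does not make it tight. Give each donor arms of about 350 bp, and include PnrsB driving LVA-tagged MazF.

Select without inducer, then plate dilutions with and without 0.25 mM theophylline. Experience covers few loci, so check against a control lacking Cas9 expression that you get plentiful transformants, heavy induced killing and edited survivors. Genotype green colonies after 10–14 days, and restreak mixtures on inducer.

Simultaneous double edits are unpredictable, so I would make the singles, cure them on nickel, and edit one again. Start the salt curves once every strain has lost both the targeted wild-type alleles and the plasmid.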